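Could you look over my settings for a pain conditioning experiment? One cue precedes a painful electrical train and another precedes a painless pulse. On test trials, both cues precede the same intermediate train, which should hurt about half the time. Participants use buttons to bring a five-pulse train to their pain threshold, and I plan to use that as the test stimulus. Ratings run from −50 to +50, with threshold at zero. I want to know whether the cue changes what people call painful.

Weaken the test stimulus well below what participants set. A train they control and expect can hurt considerably more when the computer delivers it among painful trials. Have them adjust five pulses to −5 or lower, then test with three at most. Even that can leave most trials painful, so pilot the real, unpredictable sequence, aiming for about 50% of ratings above zero across cues. If you overshoot, try two pulses or −10. Both are untested, so pilot again. Recalibrating between blocks will not remove the bias, and ratings can climb as participants raise their currents.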